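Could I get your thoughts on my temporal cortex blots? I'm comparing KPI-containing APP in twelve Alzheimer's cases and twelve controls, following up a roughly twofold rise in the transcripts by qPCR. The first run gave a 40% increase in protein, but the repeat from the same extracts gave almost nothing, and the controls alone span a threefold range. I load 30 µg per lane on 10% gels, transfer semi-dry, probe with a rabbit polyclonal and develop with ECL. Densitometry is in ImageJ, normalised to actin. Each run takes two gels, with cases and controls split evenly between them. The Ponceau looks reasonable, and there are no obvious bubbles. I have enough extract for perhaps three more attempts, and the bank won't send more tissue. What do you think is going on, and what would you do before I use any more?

My best bet is that measurement noise is swamping a modest difference, since the same extracts gave different answers. The likeliest cause is saturation, as actin at 30 µg is usually beyond its linear range. Next comes uneven transfer of large APP from 10% gels, which Ponceau can miss. Those gels also separate isoforms poorly, so unless your polyclonal is KPI-specific, APP695 may be diluting the difference. Even anti-KPI can detect an extra band near 100 kDa, possibly immature APP or the related APLP2, which may be creeping into your boxes.

Before using more extract, requantify your shortest exposures, boxing any such band separately. Normalise to Ponceau, and plot each donor's first result against the second. If agreement improves, suspect actin, exposure or box placement. If whole gels shift together, suspect transfer or development. If donors keep their rank, the threefold spread is probably real, so check it against post-mortem interval and tissue pH.

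Then optimise on spare cortex or a small pool, loading 2.5 to 30 µg on a 7.5% gel. Wet transfer overnight at 30 V in the cold with 10% methanol, and use fluorescence or a digital ECL imager. If anti-KPI gives two bands, quantify only the upper one, checking that it aligns with the upper band seen by an sAPPα-specific antibody. Choose a load in the linear range, aliquot the extracts, and run everyone twice, normalising to total protein and a pooled reference on every gel. Keep the remainder for a KPI-specific immunoassay if the duplicates still disagree.

Twofold more transcript needn't mean twofold more protein, and with that spread, twelve per group could miss a true 40% rise, so report the confidence interval.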